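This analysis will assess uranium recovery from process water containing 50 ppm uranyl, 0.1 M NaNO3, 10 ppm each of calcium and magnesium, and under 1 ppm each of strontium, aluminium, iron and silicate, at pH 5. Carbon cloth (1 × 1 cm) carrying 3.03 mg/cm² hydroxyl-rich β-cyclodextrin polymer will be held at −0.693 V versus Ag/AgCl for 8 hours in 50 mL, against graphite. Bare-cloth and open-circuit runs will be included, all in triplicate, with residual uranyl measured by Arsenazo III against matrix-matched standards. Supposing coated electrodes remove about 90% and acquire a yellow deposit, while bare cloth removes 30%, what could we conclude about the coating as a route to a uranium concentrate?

We could conclude that the coating roughly triples uranium recovery under these conditions and is a promising route to a solid concentrate at bench scale.

Each run starts with 2.5 mg of uranyl, so the coated electrode would remove about 2.25 mg, against 0.75 mg for bare cloth. The extra 1.5 mg corresponds to roughly 500 mg per gram of polymer. A yellow deposit alongside that loss from solution fits accumulation of a uranium(VI) solid on the electrode, although colour will not identify the phase. The open-circuit runs will show how much uptake is simple adsorption and how much needs the applied potential.

Other metals could deposit as the pH rises near the cathode, but there is too little of them to overturn this reading. Calcium and magnesium total only 1 mg, and both need much more alkaline conditions to precipitate as hydroxides than uranyl does, so most should stay dissolved. Strontium, aluminium, iron and silicate together supply under 0.2 mg. Even if all of these were captured, the roughly 2 mg of uranium would outweigh them. Sodium nitrate in the retained liquid will rinse away, and matrix-matched standards account for the background salts in the assay.

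We would therefore report about 90% recovery in 8 hours as a uranium-rich deposit, and take the coated cloth forward to stripping and reuse trials.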